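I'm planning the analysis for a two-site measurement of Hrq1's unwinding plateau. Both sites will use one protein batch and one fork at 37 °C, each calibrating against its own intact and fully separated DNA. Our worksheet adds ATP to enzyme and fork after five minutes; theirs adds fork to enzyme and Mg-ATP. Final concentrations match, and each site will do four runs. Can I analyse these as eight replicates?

Differences in detector response are the usual fear, but your local calibrations take care of those.

The worksheets, though, assemble the reaction in different sequences. An enzyme's performance can depend on what it encountered before time zero, so runs with matching recipes may still be different treatments. Hrq1 behaves this way, by a mechanism not yet understood. A fork that gives you around 30% could give your partners around 70%. Pooling would produce a mean describing neither procedure, and the gap might be blamed on damaged protein at your site.

Treat mixing order as an experimental factor, and have both sites run both orders, so that it can be separated from location. Pair a DNA-first and an ATP-first reaction in each of the four runs, with the same five-minute incubation and final concentrations. Fit one or two exponentials as needed, and compare the summed amplitudes and the rates. Pool only within an order, and report two labelled plateaus.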